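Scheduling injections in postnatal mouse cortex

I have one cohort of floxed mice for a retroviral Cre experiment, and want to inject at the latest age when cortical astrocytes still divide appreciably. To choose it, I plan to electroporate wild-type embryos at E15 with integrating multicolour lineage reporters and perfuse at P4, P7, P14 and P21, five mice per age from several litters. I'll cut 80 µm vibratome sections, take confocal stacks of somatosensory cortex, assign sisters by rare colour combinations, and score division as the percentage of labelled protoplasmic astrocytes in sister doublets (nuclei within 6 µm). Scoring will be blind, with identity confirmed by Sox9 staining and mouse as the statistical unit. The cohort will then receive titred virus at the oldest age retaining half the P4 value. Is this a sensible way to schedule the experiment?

A conventional retrovirus needs its host cell to pass through mitosis soon after infection, so I need the pilot to tell me how many astrocytes are dividing at each age. Several parts look adequate. Integrating reporters avoid dilution through division, Sox9 with morphology supports identity, and rare colour combinations make chance pairing within 6 µm unlikely. Sectioning will split some pairs, but few at that spacing in 80 µm slices.

What troubles me is whether a doublet means the same thing at P21 as at P4. It shows that a cell divided and its daughters are now close together, without dating the division. At P4, when proliferation is brisk, many doublets will be recent. At P21, they could be sisters born two weeks earlier that never separated. The score therefore depends on how long pairs stay together as well as how often they form.

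Would dividing by the P4 value remove that problem? It would only if doublets had a similar, short lifetime at every age. Young astrocytes disperse through a rapidly expanding cortex, whereas older ones settle into stable territories, so late pairs probably persist longer. Even a modest lasting population could keep the score above half the P4 value after division has largely stopped. Local astrocyte proliferation is concentrated in roughly the first postnatal week and falls steeply during the second, yet this rule could select P14 or P21. The only floxed cohort might then receive well-titred virus with very few astrocytes able to integrate it, and any transduced cells could be mostly oligodendrocyte precursors or glia reacting to the needle.

I am fairly confident that the doublet score risks scheduling the injection too late, so I would change the readout. Give wild-type pups EdU about two hours before perfusion at each age, and apply the threshold to the percentage of Sox9-positive cortical astrocytes labelled. As one precaution, confirm astrocyte transduction with a reporter retrovirus in wild-type pups at the chosen age before committing the cohort.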